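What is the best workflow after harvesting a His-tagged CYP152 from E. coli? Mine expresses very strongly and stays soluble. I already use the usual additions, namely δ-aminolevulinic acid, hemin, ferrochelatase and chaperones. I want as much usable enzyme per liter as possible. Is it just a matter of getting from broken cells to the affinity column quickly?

Give the lysate a night with hemin first. Even supplemented cultures can leave about half of a CYP152 without heme, and rushing to the column simply purifies that empty protein along with the rest.

Clarify the lysate, measure its total protein, and add 0.02 mg hemin per mg. Leave it for 16 hours, preferably at 4 °C in darkness, then centrifuge, run Ni-NTA and desalt. Expect occupancy near 75% and around 1.5-fold the holoenzyme yield. The evidence covers few enzymes, and well-loaded ones will gain little, so check yours against an untreated portion.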